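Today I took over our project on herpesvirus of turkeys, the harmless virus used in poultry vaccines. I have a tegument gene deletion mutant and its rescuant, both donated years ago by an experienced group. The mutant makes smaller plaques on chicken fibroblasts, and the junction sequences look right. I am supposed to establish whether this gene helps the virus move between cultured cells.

What tells me this rescuant matches this mutant? Correct junctions cannot, since passage, plaque picking or a mislabelled vial could leave a dozen or more protein changes elsewhere. Measuring more plaques would only repeat their effects.

I'll sequence both working stocks end to end, align them to one reference and compare their variants. If the deletion alone separates them, I can credit it with the small plaques. If more does, I'll remake the pair from one clone and sequence again. Meanwhile, I'll report the size difference, stating that background mutations remain unexcluded.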